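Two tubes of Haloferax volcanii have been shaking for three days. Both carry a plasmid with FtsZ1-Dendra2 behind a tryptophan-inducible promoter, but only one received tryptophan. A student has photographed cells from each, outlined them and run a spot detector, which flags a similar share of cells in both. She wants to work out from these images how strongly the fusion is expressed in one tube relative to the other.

After three days these cells are stationary, when the promoter leaks and growth no longer dilutes a stable protein. Both tubes therefore contain fusion, which assembles into spots.

Let a cell's brightest spot have intensity S, and let the detection threshold be T. The flagged share is the probability that S exceeds T. Once spots generally exceed T, multiplying S by ten barely changes that share. Equal shares are thus compatible with several small uninduced spots and a single induced focus roughly ten times brighter.

To recover the information lost by thresholding, use common, unsaturated acquisition settings and calculate I = mean cell pixel value − background. Compare I logarithmically between tubes and against plasmid-free cells. Measure spot count, size and intensity separately.

Next, if leakage during arrest causes the dim spots, renewed growth should remove them. Dilute at unchanged tryptophan levels and image at 0, 6, 12 and 18 hours. Expect uninduced spots to yield to rings and disappear by about 12 hours. Persistent bright foci suggest aggregates, without proving it, and call for less induction. The figures derive from one fusion, so verify them for yours.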